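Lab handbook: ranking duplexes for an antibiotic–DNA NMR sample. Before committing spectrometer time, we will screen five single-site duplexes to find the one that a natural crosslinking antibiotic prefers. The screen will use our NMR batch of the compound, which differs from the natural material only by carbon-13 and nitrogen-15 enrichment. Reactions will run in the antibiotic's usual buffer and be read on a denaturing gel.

Crosslinked strands stay together during denaturation and migrate more slowly, so band intensities report how well the added compound joins each duplex. A stand-in can misrank sites when its recognition groups, chemical form or reaction conditions differ from the natural product's. This batch differs only in isotopes. It has the same charges, shape and hydrogen-bonding groups and works in the same buffer, so the ordinary screen applies.

1. Treat equal amounts of the five duplexes with the same subsaturating dose for the same time. Saturation would make good and middling sites look alike.
2. Include a vehicle control for each duplex, so that an incompletely denatured duplex is not mistaken for a crosslink.
3. Calculate 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity). Using the ratio within each lane corrects for uneven loading.
4. Rank those percentages as the natural antibiotic's crosslinking preference. A parallel series with unlabeled material is unnecessary, because the labels leave recognition intact.

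Choose the duplex with the highest clean yield and scale it up for NMR.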